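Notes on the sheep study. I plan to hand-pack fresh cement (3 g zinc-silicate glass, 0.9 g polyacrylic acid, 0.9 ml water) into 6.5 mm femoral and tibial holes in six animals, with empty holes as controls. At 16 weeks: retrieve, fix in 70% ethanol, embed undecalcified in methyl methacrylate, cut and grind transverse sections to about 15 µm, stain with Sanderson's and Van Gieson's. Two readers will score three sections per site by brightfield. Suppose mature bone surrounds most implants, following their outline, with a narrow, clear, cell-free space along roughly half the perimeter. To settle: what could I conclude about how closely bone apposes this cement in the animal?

I could conclude that mature bone grows up to or very near the cement, but I could not take the clear space as a gap that existed in the animal. Contact along half the perimeter would probably be an underestimate, and these sections alone would not give the true figure.

The question is whether processing could open a space like this, and here it easily could. The cement is nearly a fifth water by mass when mixed, and its set matrix shrinks and cracks on dehydration. Ethanol fixation and the steps before embedding will draw that water out, while mineralised bone changes little. As a rough illustration, 1% linear shrinkage across 6.5 mm is 65 µm, several cells wide. Grinding to 15 µm can also chip away the brittle edge. The empty holes have no cement interface to reveal either effect, and both readers would see the same artefact.

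The appearance also favours separation after retrieval. A space that persisted for 16 weeks would usually contain fibrous tissue, marrow or inflammatory cells. An empty one, bordered by bone that copies the implant's outline, suggests that the two surfaces once met. That does not prove contact everywhere, since a thin fluid or degraded cement layer could have been lost.

I will therefore scan the specimens by micro-CT while fresh and wet, at a resolution fine enough for the gap, and compare the same sites after embedding. I will also examine the polished block face before thin grinding. A resin-filled gap existed before the resin set, whether in life or from dehydration, whereas a resin-free one opened later. Cement set in holes in cadaver bone and processed identically will show how much separation the method creates. Readers will score direct contact, intervening tissue and empty space separately.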